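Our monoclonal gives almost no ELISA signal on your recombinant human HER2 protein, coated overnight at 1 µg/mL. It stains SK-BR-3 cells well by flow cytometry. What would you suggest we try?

Most likely your antibody recognizes a conformational epitope that is distorted or hidden when HER2 adsorbs to plastic, so we'd suggest capturing the protein through its tag instead. First check on the datasheet that your product covers the full extracellular domain (roughly residues 23 to 652), since an antibody that stains intact cells won't bind the intracellular kinase domain.

You can compare the main possibilities on one plate, using trastuzumab or another ectodomain antibody as a positive control:

1. To test for epitope loss, capture HER2 at 0.5 to 1 µg/mL on an anti-tag or nickel plate, or streptavidin if biotinylated. Signal with capture alone confirms the problem and gives you a working assay.
2. To test for poor coating, try 1, 2 and 5 µg/mL in carrier-free PBS on a high-binding plate. If the control also stays weak, try a fresh vial.
3. To test detection, coat your monoclonal directly and add the secondary. No signal suggests a species or isotype mismatch, or inactive conjugate. Keep azide out of HRP buffers.

Titrate your antibody down from 10 µg/mL throughout, as weak binders can look much better on HER2-dense SK-BR-3 cells.

If only the control binds, preincubate your antibody with a tenfold or greater molar excess of soluble HER2 and repeat the flow staining. Blocking shows that it recognizes the protein in solution. Otherwise, use a cell-based ELISA with a HER2-negative line to confirm specificity, and send us the lot number and results.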